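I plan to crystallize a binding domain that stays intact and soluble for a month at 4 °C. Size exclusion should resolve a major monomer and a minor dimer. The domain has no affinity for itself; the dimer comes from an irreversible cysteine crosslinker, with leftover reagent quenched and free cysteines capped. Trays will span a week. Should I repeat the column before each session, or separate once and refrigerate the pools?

Best answer: People will warn about spoilage, but your month of stability covers that. The more interesting issue is holding two forms for days, since any reaction still available will keep replacing one with the other. With reversible, slow association, a small dimer peak can become dominant in the fridge. You would then age some stock and separate just before setting trays, because only one species might crystallize, and only while fresh.

All of that needs a route between the forms, and you have none. Your dimers can't come apart, and your capped monomers can neither crosslink nor associate. Waiting will neither make more dimer nor remix the pools.

Separate once, omit the overlapping fractions, and keep both pools at 4 °C. Screen from those tubes throughout the week.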